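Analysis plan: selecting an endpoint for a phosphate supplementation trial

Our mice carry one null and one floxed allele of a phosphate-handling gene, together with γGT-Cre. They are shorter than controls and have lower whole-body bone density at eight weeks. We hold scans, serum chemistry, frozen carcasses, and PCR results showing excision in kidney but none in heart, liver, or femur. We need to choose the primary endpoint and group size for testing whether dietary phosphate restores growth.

The trial must be sized on a deficit that phosphate could plausibly correct. γGT-Cre can recombine in spine despite a negative femur, since these structures have different embryonic origins. Supplementation will not restore length lost to congenitally fused vertebrae, so an effective treatment could appear to fail. Steps 1 and 2 will therefore govern the choice of endpoint.

1. We will assay excision separately in lumbosacral spine, kidney cortex, long bone, intestine, and endocrine organs from several mice, including any with deformities. Where possible, we will divide cord from vertebrae and add tail vertebrae. Ear will serve to screen for germline deletion, because a tail band may be regional.

2. We will score tails from birth, radiograph spines regardless of outward appearance, and tabulate curling, wedging, and fusion by genotype. Focal congenital defects will suggest a developmental cause, especially if they resemble the gene's known neural or skeletal effects.

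3. We will analyze limbs apart from spine and whole body. If the spine is positive, body length and whole-body density will be flagged as potentially confounded. The primary endpoint will then come from an excision-negative limb bone, supported by mineral and hormone measurements.

4. We will map any spinal recombination with a reporter in embryos and adults, and determine whether the marked cells express our gene.

5. We will include Cre-negative null/flox controls for body-wide heterozygosity and repeat key measurements with an adult-induced proximal tubule driver. Loss of a defect despite similar renal dysfunction will suggest an extrarenal or developmental origin.

6. We will calculate group size from the chosen endpoint's variance and the smallest worthwhile improvement.

Evidence for this concern comes from one floxed gene and bulk spine tissue, with causation inferred. Spinal excision may prove harmless in our cross, or its effects may coexist with renal bone disease.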